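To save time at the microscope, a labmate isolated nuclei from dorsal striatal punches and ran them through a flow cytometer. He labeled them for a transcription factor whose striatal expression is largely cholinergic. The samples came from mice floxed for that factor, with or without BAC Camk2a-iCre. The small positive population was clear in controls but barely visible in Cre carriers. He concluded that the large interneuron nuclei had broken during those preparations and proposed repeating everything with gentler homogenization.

The missing signal is what this genotype should produce. Although known as a projection neuron driver, BAC Camk2a-iCre also recombines in close to 80% of striatal cholinergic interneurons. An efficiently deleted factor should yield about 80–90% fewer positive nuclei on any instrument, and gentler handling will not restore them.

Before repeating the run, he should stain control sections for the factor and choline acetyltransferase (ChAT) to obtain f, the cholinergic portion of factor-positive cells. Sections from a reporter cross will give r, the portion of ChAT cells recombined. This deserves measuring, as the usual figure is only thinly documented. He can then compare 1 − f × r with his knockout-to-control ratio of positive events per single nucleus, allowing for differences between loci. The formula assumes protein clearance and no deletion in other expressing cells.

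Cytometry of this marker cannot distinguish an absent neuron from an unstained one, so he also needs factor and ChAT counts in matched littermate sections. Loss of the factor with normal ChAT density would show deletion in surviving interneurons.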